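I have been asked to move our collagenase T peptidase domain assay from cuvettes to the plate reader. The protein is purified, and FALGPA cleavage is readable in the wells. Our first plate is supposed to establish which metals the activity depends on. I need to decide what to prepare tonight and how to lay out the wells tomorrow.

I need reversible metal removal, so I'll use 10 mM EDTA overnight at 4 °C, then desalt. Phenanthroline is tempting, but the activity it takes from this domain won't return with zinc, calcium or both.

Rows will hold stripped or mock enzyme. Columns get nothing, 10 µM zinc, 10 mM calcium or both, with doubly supplemented mock defining 100%. Stripped wells should still turn over, and only the pair should lift them a few-fold, so one dilution will do.

Other labs' experience varies, so I'll check by adding phenanthroline-treated rows.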